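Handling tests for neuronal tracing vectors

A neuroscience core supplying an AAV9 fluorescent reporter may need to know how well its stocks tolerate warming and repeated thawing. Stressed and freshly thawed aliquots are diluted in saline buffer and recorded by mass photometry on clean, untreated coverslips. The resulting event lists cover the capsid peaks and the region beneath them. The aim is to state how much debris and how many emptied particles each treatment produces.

A mass photometer records departures from the glass as well as arrivals, and capsids that do both can be accompanied by broad counts below 2 MDa even when nothing small is present. Buffer alone cannot reproduce this background. Nor is fresh stock a safe baseline, since stress can change adhesion. Heated rAAV8 sticks and can look cleaner, while its VP3-only form keeps detaching and looks more fragmented. The mechanism is inferred from rAAV8 in PBS, so establish how AAV9 behaves as follows.

1. Plot every condition, untreated stock included, with negative masses retained.
2. Count events in the capsid window and its negative mirror, and calculate U = unbinding/(binding + unbinding). Reversible contact gives values approaching 0.5, and sticking gives values near zero.
3. Compare counts from 0 to 2 MDa with those from −2 to 0 MDa. If both follow U across treatments, suspect an artifact. This is the central check, but subtracting one side from the other does not reliably measure debris.
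4. Run sedimentation velocity at 230 and 260 nm on the same material. If nothing moves more slowly than capsids, call the broad counts background. Without independent evidence, leave them unassigned.
5. Measure with and without nuclease. Digestion removes a genome-sized peak made of free DNA, and exposes capsids whose ejected but tethered genomes kept them at full mass.
6. Calculate empty/(empty + full). Noise enters the empty window, so require a value above the mean plus three standard deviations of an independently verified full-only control.
7. Before attributing a rise to ejection, use verified empty-free stock or follow each population against a standard, such as pBR322 plasmid on APTES-coated glass. Preferential loss of full capsids also raises the ratio.
8. Measure the absorbance removed by low-speed centrifugation, because large aggregates may never be counted.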